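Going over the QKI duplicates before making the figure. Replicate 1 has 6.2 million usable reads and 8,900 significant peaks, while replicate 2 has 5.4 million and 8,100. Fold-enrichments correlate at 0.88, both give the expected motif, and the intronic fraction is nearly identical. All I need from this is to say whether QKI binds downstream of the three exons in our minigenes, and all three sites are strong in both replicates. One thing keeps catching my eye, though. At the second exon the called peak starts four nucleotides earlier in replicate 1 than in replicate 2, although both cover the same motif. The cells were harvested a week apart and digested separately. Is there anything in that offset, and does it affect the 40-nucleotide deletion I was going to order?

No, there's nothing in that offset, and it doesn't change your deletion. Peak edges routinely move by a few nucleotides with RNase digestion, read sampling and where the caller's threshold falls. Your replicates agree well, and both support QKI binding downstream of all three exons.

Go ahead and order it, with the usual design checks:

1. Centre the 40 nucleotides on the shared motif rather than on either peak edge, and include any nearby QKI half-site, since QKI binds as a dimer.
2. Leave the 5′ splice site intact, keeping at least the first 10 or so intronic nucleotides, and stay clear of the downstream branch point. If the intron is short, keep it above about 80 nucleotides.
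3. Check that the new junction doesn't create a splice site or another QKI motif.

If the budget allows, add a construct with two or three substitutions in the core motif to the same order. It preserves spacing, so it answers the obvious reviewer question about the deletion. Testing the constructs with and without QKI knockdown will then show whether the response depends on that site.

For the figure, show both replicate tracks and the size-matched input on the same normalised scale, with the motif and deletion marked. If you want a single peak bar, use the region the two calls share.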